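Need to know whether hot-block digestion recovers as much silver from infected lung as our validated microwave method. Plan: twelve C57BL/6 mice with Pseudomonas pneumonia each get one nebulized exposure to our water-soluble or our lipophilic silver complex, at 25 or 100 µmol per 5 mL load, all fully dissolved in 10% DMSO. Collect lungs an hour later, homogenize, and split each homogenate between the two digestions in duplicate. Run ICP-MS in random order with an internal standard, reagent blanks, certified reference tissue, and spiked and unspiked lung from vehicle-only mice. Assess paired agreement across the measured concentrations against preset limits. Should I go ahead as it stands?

The chemistry most likely to bite is chloride. Lung contains plenty, and silver can precipitate as its chloride in a nitric digest or remain bound to sulfur-rich residue if oxidation is incomplete. Inflamed tissue, full of protein and neutrophil DNA, might make that worse on the hot block. But such a loss is exactly what I'm trying to detect. The microwave method is validated, and the reference tissue and spikes should expose losses common to both. The dosed lungs supply biologically incorporated silver, which a spike alone can't imitate.

What about the two complexes nebulizing differently? Even fully dissolved in the same vehicle, they may deposit or clear at different rates, and pneumonia makes deposition patchy. That would matter if I were comparing delivery. Here each homogenate is compared with itself at its measured concentration, so differences among mice just widen the range, and the duplicates will show any uneven splitting.

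I should also check that four portions of one mouse lung leave enough to measure. The low load contains about 2.7 mg of silver, assuming one atom per complex. If a lung retained just one part in a hundred thousand, that would be 27 ng, or roughly 0.7 µg per litre with a quarter made up to 10 mL. That is comfortably measurable by ICP-MS. Silver carryover should show in the blanks, and random order keeps it from consistently favouring either digestion.

Finally, twelve animals give me twelve independent pairs, with only three per combination of complex and load. That would be thin for separate claims about each group, but my question is overall agreement across the range. Pairing removes the large variation between animals, and the preset limits keep me from treating a noisy result as equivalence.

I'm going ahead as it stands. I can't yet say whether the hot block will pass, but I'm fairly sure this design will reveal any shortfall large enough to matter.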